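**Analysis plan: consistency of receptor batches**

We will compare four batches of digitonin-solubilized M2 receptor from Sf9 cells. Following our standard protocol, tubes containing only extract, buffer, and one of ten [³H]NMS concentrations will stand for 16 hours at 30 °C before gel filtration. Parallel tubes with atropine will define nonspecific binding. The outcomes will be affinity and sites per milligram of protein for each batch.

The data will be analyzed as ordinary equilibrium binding. Timing misleads in this preparation when samples are read near the 20-minute peak or during the decline that follows. Our 16-hour incubation lies within the plateau that extends from 9 to 21 hours, so the protocol stands without additional time points.

We will subtract nonspecific binding and fit B = Bmax × L/(Kd + L), where L is free NMS. Batches will be compared on log Kd and apparent capacity, each reported with a 95% confidence interval.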